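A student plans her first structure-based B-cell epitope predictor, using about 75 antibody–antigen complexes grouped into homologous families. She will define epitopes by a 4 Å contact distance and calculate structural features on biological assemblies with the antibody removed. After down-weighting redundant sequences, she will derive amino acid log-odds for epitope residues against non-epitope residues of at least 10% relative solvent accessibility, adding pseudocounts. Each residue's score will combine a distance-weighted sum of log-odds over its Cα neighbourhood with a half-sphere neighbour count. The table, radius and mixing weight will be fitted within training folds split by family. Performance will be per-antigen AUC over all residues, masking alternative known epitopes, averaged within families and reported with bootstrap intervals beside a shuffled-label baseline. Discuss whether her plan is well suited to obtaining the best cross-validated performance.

Imagine that her predictor comfortably beats shuffled labels, yet scores below a simpler version of itself. Where could we have lost performance? Leakage would inflate the score, and it is unlikely anyway, because families stay together and all fitting happens within training folds. Overfitting should be modest with twenty smoothed log-odds and two tuning parameters. Biological assemblies prevent subunit interfaces from appearing exposed, while masking alternative epitopes removes known false negatives. Antibody-bound conformations may flatter the results somewhat, but these coarse features should be fairly insensitive to side-chain rearrangements.

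Now let's compare what the table learns with what we score. It learns to separate epitope residues from other exposed residues, whereas the AUC includes every residue, buried ones too. The core supplies roughly a quarter to a third of a typical antigen, and almost all of it is negative. By excluding it from the background, we discard the information that leucine, isoleucine, valine and phenylalanine often signal burial. Some hydrophobic residues may even receive favourable scores, because they make good contacts when exposed. Summing over densely packed neighbourhoods could then lift core residues above true epitope residues. Neither shuffling nor bootstrapping would reveal that loss.

Could the half-sphere count rescue us? It should help considerably, since it measures burial. However, it is an imperfect measure, and one mixing weight cannot restore information specific to each amino acid. Her surface background suits the question of what antibodies prefer among accessible residues, but her chosen metric also rewards recognizing which residues are accessible.

I would make one change: derive the log-odds against all unmasked non-epitope residues, keeping her surface-only table as a comparator on the same folds. I am fairly confident that the present mismatch risks lowering her cross-validated AUC, although the cost may be modest. Any gain would probably reflect better separation of surface from core, rather than sharper recognition of epitopes within the surface.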